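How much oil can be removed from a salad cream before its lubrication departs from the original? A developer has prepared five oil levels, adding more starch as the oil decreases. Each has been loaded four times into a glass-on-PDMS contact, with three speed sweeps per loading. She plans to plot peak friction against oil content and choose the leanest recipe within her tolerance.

Her cutoff depends on the gap from the original. Suppose peak friction starts at L for a lean recipe and F for the original, and shearing leaves fractions a and b of those values. The gap becomes aL − bF. Starch-thickened recipes can lose proportionally more, making a smaller than b, so this gap can approach zero even when L clearly exceeds F.

Discarding sweep 1 could thus approve too little oil. She should keep it, average only same-numbered sweeps across the four loadings, and find a cutoff for each sweep. A match throughout must satisfy all three.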